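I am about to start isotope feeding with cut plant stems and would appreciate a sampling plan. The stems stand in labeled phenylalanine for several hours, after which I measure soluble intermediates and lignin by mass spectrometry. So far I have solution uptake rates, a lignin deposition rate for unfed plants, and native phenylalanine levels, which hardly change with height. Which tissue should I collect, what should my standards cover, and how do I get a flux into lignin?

Build the experiment around the bottom 2 cm, and expect roughly 20–30 times less free label above it. The base meets the feed first and is actively lignifying, so it probably removes much of the phenylalanine from the xylem. Neither good uptake nor level native pools shows that label spreads evenly.

Uptake rate × time × feed concentration is only an upper limit. If you subtract your unfed lignin rate and assign the remainder to free phenylalanine, you can overshoot the upper pool a hundredfold. Extra substrate appears to accelerate lignification, and label has other destinations.

1. Cut the stems under water, leave the stem leaves attached, and feed in Murashige and Skoog medium. Rinse each harvested piece.
2. Pilot consecutive 2 cm segments, measuring both labeled and unlabeled pools. Treat leaves, flowers and fruits as separate samples.
3. Center upper-stem standards on the basal labeled concentration divided by 20. If the base reads 70 nmol/g, center near 4 and span about 0.2–100. Cover tens of nmol/g for unlabeled phenylalanine, and refine with a pilot extract.
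4. For flux, pool about ten basal segments per replicate at each time point. Whole stems would dilute the signal and blend different labeling states.
5. Fit labeled lignin against time. If your cleavage assay releases only some subunits, multiply the slope by your own ratio of total lignin to released monomers.
6. Follow pool sizes alongside enrichment, which is labeled/(labeled + unlabeled). Pools may keep growing after enrichment levels off.
7. Compare feed concentrations before describing the flux as native, since a dose around 1 mM may change both lignification and monomer ratios.

These expectations rest on limited evidence from young Arabidopsis, and basal capture has not been shown directly. Repeat the segment pilot whenever you change species, genotype, precursor, dose or duration.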